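When you pick peaks with XCMS centWave in positive-mode TripleTOF SWATH MS1 data centroided with MSConvert, finding most expected [M+H]+ ions suggests that the settings work. Yet the default `prefilter = c(3, 100)` keeps most protonated ions while discarding most of their adducts and fragments. In standard mixtures, expect to lose about 70% of these companions, including nearly all sodium adducts. CAMERA and CliqueMS then give no neutral mass for half or more of the detected compounds.

The prefilter causes most of this loss, and tuning peak width or m/z tolerance does not repair it. It drops any mass trace that lacks three scans above an intensity of 100, yet even ions above 500 cps in PeakView can disappear. Low abundance is a likely but unproven reason that companions fail the filter, although conversion might instead change the intensity scale. CAMERA needs a companion in the same group as the protonated ion, so it also fails when peak-shape grouping separates them.

1. Disable the prefilter with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`. In standard mixtures, this raises the share of compounds with a companion from about half to about nine in ten. Expect roughly 2.5 times as many features. Lowering `snthresh` as well recovers more companions.
2. Lower CAMERA's `groupCorr` correlation cutoff, which gets more compounds annotated. The best cutoff and the cost in wrongly merged compounds aren't established.
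3. Keep lone ions as tentative [M+H]+ candidates, because CAMERA still misses or misassigns about a fifth of standards with the prefilter off. Use findMAIN or mzAdan on groups formed by retention time alone to recover more compounds, with more candidates to verify.

Poor annotation at the defaults, and improvement with the prefilter off, hold for standard mixtures on the TripleTOF 6600 and urine on the 5600. In urine, the default also misses about a quarter of known protonated ions. Companion loss is milder for late, well-separated standards, but is still about 40%. The effect isn't established for other instruments, conversion routes, non-SWATH acquisition, negative mode or multi-sample studies, so don't assume the default is safe there. How disabling the prefilter affects false discoveries and quantitative precision isn't established either.

On other setups, start with the prefilter off and process one file again with the default. For about ten known compounds, including weak and early-eluting ones, count correct neutral masses and the co-eluting companions retained from the raw spectra. Go back to the default only if it preserves both, and otherwise leave the prefilter off.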